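Restoring a missing sugar on HIV's envelope protein is meant to identify antibodies that recognise the uncovered patch. At position 289, however, the mutation also excludes antibodies to an adjacent site, so the patch gets credit for both groups. A narrowly aimed change can disrupt whatever else relies on the same region.

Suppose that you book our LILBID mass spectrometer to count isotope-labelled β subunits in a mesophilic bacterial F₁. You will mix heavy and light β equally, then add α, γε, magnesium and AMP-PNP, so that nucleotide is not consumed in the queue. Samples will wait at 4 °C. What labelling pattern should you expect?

Your recipe likewise blocks one event at a site needed for another. AMP-PNP is your added sugar, hydrolysis its target, and ring completion the vulnerable neighbour. Full rings should contain zero to three heavy copies. You may find at most two, and wrongly blame the lack of hydrolysis.

The choice of analogue can decide whether the third αβ pair is incorporated. AMP-PNP sometimes gives only α₂β₂γε, roughly 109 kDa short, where ADP and ATPγS give complete rings. Because results differ among labs, please check with unlabelled protein first. Compare all three with ATP, using 2 mM nucleotide and 2 mM MgCl₂ for one hour, and commit your labelled β to a ligand that shows α₃β₃γε.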